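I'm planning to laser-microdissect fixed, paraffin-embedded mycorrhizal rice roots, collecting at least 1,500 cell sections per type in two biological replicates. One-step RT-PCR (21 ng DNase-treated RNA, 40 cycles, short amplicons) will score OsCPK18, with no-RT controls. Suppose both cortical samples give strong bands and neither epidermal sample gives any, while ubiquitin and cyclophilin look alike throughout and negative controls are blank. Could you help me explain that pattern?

My first thought is whether a single round of PCR on so little RNA could simply miss the transcript in epidermis. At a rough 10 to 30 pg of RNA per cell, though, 21 ng represents on the order of a thousand cells. Forty cycles can normally reveal tens of amplifiable copies, and short amplicons suit RNA fragmented by fixation. The same input also gives strong cortical bands. If both tissues held similar amounts near the detection limit, I would expect sporadic dropouts in either, so a repeated split between strong and blank favours a real difference. Very low epidermal expression could escape detection, but that would leave the contrast intact.

I next wonder whether the epidermal RNA is poorer or carries an inhibitor. Ubiquitin and cyclophilin have probably plateaued by 40 cycles, so similar bands could hide a severalfold difference in usable template. Yet turning a robust band into nothing at that cycle number would generally take a much larger loss, occurring in both epidermal preparations while sparing both controls. With matched input and the same processing, I find that unlikely.

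Could the cortical signal come from something other than the transcript? DNase treatment and blank no-RT controls make genomic DNA a poor explanation. Colonized cortex also contains fungal RNA, but that would dilute the rice RNA and, if anything, weaken a rice-specific product.

I would explain the pattern as cell-type-dependent expression: in these mycorrhizal roots, OsCPK18 transcript accumulates in the cortex and is absent or below detection in the epidermis. I see no need for nested PCR to support that reading. The location fits a role in the tissue where arbuscules form, although showing that the fungus induces the gene would take a quantitative comparison with mock-inoculated cortex.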